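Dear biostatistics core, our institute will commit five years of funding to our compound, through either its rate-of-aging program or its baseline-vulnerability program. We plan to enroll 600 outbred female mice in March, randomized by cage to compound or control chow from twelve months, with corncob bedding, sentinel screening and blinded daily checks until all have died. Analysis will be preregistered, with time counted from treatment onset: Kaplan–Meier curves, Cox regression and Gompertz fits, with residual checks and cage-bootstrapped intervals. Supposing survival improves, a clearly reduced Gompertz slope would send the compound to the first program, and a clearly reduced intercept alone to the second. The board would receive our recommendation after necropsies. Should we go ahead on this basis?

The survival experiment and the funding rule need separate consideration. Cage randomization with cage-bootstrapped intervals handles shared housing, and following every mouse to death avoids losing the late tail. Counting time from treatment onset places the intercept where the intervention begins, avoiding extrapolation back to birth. The funding rule needs more than that, because it treats the division between slope and intercept as a property of the compound. Would another cohort divide the benefit in the same way? The log hazard ratio is the change in log intercept plus the change in slope multiplied by time, so the two can compensate for each other. For a given overall benefit, extra early deaths among treated mice raise the fitted intercept and force a flatter slope, which looks like slower aging. Unusually few early deaths do the opposite.

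The timing of those deaths may depend on chow, housing and how this intake of mice responds to treatment. All 600 belong to one March enrollment, so resampling cages says nothing about variation between cohorts, and residual checks only show that the model fits this one. Survival could improve just as much next time while a highly significant slope effect disappears. I cannot say how often that happens, but this design cannot detect it, and five years of funding depend on it.

I would run the study and report the hazard ratio and survival curves as the primary results. I would assign a program only if the split recurs, with similar direction and size, in an independent cohort fitted separately.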